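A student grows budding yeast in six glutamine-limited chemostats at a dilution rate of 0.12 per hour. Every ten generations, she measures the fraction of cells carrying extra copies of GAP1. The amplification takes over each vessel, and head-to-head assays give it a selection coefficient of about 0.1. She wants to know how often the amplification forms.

1. The usual Wright–Fisher fit would inflate her rate. By how much?

Expect three- to fivefold at this selection strength, with credible regions missing the truth, even at matched effective population size.

2. Would a close fit that agrees with her assays validate the rate?

No. The rate absorbs timing errors while the selection coefficient stays correct.

3. What should she do?

She should fit an explicit chemostat model covering start-up, nutrient-dependent growth and washout. Alternatively, she can fit Wright–Fisher to chemostat simulations with known parameters, then divide her rate by the estimated-to-true ratio.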